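Fluorescent actin reporters are supposed to show how a cell's skeleton drives its movement. In fly pupae, however, Utrophin-GFP slows migrating fat cells, probably by stabilising their actin. Tracking more cells merely gives a more precise value for the reduced speed.

The anaesthetic tricaine likewise serves observation, by immobilising zebrafish embryos. Present during gentle heating, it eliminates induction of an hspb11 reporter, probably by preventing muscle activity. The mechanisms differ, but both preparations intervene in the event that they were meant to display.

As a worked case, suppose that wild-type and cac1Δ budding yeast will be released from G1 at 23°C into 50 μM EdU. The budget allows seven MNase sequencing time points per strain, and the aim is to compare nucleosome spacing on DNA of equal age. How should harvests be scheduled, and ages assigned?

Any schedule assumes that the tracer leaves the clock alone, yet a tracer built into working machinery may change its pace. EdU matches the reporter or anaesthetic, and replication matches migration or induction. If labelled forks advance less than assumed, old DNA will be scored as young, and stress will be confused with maturation.

Qualitative evidence shows that this EdU dose, though acceptable in wild type, can activate the checkpoint and severely impede S phase in cac1Δ, for unknown reasons. Staggered harvests cannot repair that. Instead, grow both strains in heavy-isotope medium, shift to light medium for the last hour of arrest, and release without EdU. Fix at about 33, 38, 43, 48, 54, 60 and 80 minutes, and separate the nucleosomal DNA on CsCl gradients. Check that early heavy-light reads spread similarly in both strains. Then estimate age as the one-sided distance from isolated origins containing half the reads, divided by about 1.6 kb per minute.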